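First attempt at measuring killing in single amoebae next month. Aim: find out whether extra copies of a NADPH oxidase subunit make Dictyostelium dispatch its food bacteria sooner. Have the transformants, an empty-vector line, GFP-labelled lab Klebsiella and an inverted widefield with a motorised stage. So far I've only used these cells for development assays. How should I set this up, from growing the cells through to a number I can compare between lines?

Film individual bacteria and measure the time from engulfment to GFP loss, a standard proxy for killing.

First make sure your control is slow enough to beat. Cells from sparse cultures can destroy Klebsiella within about five minutes, leaving little room for improvement, and denser growth can slow this severalfold. Strains may differ, so test the empty-vector line at 0.7, 2, 3.5 and 5 million cells/ml. Choose the lowest density giving a median of 15 to 20 minutes with normal movement and uptake.

Grow both lines to that density in HL5 at 22 °C under identical selection, and remove the drug the day before. Match densities closely, since a denser control could fake a positive result. Confirm overexpression first. Unlike in development assays, you want vegetative cells, so wash them just before use. Grow the Klebsiella overnight in LB, and wash both partners into phosphate buffer with 100 mM sorbitol.

In a glass-bottom chamber slide, settle about 50,000 amoebae per square centimetre with roughly five bacteria each, adjusting until uptake events are separate. Image both lines in neighbouring wells at 40x, taking transmitted light and GFP every 30 seconds for two hours at 22 °C. Use minimal excitation and a few z-planes, so that defocus doesn't mimic killing. Do a pilot to check that uneaten bacteria stay bright. If cells wander too much, try a thin agar overlay.

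Score 30 to 50 bacteria per line, blind, on each of at least four or five days, censoring any still fluorescent when lost. Take each day's Kaplan-Meier median and compare the log medians by paired t-test. Any gain may apply only to dense cultures.

Include a slow killer such as a kil1 knockout if you can. One extra subunit may not raise oxidase activity, so measure ROS before interpreting a negative result.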